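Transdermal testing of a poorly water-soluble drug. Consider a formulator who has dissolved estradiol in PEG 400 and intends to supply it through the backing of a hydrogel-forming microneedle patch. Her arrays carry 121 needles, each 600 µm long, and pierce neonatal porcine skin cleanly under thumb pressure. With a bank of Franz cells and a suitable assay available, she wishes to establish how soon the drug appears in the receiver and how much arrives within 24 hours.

Clamp a rigid open grid into the cell, above a thin spacer surrounding the array, before adding any liquid. The grid keeps the needles in the skin, its openings admit the formulation, and the spacer gives the polymer room to expand.

Restraint matters because the hydrogel takes up almost no PEG 400 and becomes permeable only as it absorbs water from the tissue. A weighted basket seems adequate, but can allow the needles to emerge while still dry, so that some cells deliver nothing. An adhesive foam border holds more reliably, but covers part of the backing.

Begin by securing skin, dermatomed to about 350 µm, to the underside of a 0.5 mm steel ring. Rest it on dental wax and press the array home for 30 seconds, with a flat syringe plunger if a thumb will not fit. Next, lay the grid across the ring. A steel disc 28 mm wide and 0.5 mm thick is suitable, with about 60 mm² of central opening cut as round holes or a cross. Set the donor on top and clamp all the layers to the receiver. Finally, pipette in about 1 mL of formulation and seal the chamber.

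Sample within the first 15 minutes, since drug may appear almost immediately. Preserve sink conditions with a co-solvent level chosen from measured solubility, taking 5–30% as a guide. Cells without needles account for liquid touching the surrounding skin. Verify insertion depth before moving to a denser array, which may penetrate less and deliver no more.

When the run ends, every array should be swollen and embedded, and methylene blue should mark the whole puncture pattern. Unswollen needles, an imprint and an empty receiver together signify lost retention and say nothing about estradiol's permeability.

The design has had only modest testing, with one hydrogel and one skin type. Trial the spacer with the actual backing to confirm that it holds the array while allowing it to swell.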